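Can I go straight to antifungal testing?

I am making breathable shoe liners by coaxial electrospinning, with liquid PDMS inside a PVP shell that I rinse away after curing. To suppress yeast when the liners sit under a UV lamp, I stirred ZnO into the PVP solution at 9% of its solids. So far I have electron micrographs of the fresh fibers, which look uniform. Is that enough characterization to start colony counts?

Uniform images arise because PVP holds each fiber's shape, whatever the silicone's condition. With ZnO in that shell, curing and rinsing can leave an almost airtight film containing only about 1 wt% ZnO. Colony counts will not reveal this, so measure airflow through a washed piece first.

For breathable liners, respin without particles, cure at 100 °C for 24 hours, and rinse three times with ethanol. Then immerse the mat in 0.1–0.35 mg/mL ZnO in isopropanol under 365 nm light (5 mW/cm², two hours). Rinse, dry and recheck airflow.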